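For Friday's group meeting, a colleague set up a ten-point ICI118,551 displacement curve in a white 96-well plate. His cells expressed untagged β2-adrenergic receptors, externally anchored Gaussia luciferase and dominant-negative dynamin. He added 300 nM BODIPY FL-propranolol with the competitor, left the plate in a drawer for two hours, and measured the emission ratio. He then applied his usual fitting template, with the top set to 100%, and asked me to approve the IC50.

I would repeat this with the two hours spent on ice, followed by a prompt read. At room temperature, dilute ICI118,551 drives bystander BRET above the tracer-only control, and his fixed plateau would mask that. The dynamin construct offers no guarantee, because receptors can still travel to the surface, although that cause remains unconfirmed.

He should replot every existing point without the constraint and look for the rise. For this receptor and competitor, cold incubation restores a steadily descending curve. He should take his IC50 from that curve and state its temperature.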